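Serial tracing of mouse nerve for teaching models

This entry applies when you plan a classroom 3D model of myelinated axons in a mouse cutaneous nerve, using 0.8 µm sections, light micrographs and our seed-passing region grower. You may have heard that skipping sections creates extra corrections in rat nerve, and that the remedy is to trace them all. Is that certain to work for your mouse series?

Expect it to help with small axons, though a different nerve may shift the balance. In rigidly aligned rat cutaneous nerve at 2.6 pixels/µm, with mostly small axons, going from 0.8 to 1.6 µm adds about a third to total stops, and 2.4 µm adds nearly half.

1. Measure areas inside the myelin on one section and apply d = 2√(area/π). Axons below roughly 4 µm tolerate skipping worst.
2. If these predominate and the images exist, use them all, since there is no imaging left to save.
3. If much imaging remains, or most axons are large, follow one representative set through about 25 µm at 0.8, 1.6 and 2.4 µm. Using the same axons keeps the comparison fair.
4. Count total stops, and inspect for swapped identities and pale gaps traced as axons, because the stop count misses these.
5. Add up the working time, including photography, which can outweigh corrections. Adopt the spacing that takes the least work while keeping the paths correct.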